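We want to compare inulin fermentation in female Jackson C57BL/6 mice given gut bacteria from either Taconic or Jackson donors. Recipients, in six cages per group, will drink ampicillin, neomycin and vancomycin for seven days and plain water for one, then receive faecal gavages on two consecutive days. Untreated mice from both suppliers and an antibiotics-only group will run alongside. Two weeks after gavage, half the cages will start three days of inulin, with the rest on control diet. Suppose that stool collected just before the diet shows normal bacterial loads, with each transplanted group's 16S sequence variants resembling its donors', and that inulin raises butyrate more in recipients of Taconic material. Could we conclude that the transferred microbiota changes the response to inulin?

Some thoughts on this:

Seven days of antibiotics will deplete the recipients' bacteria without eliminating them, so we should consider what the survivors could do. A rare inulin fermenter could be inconspicuous in the pre-diet stool and still multiply greatly over three days of feeding. However, both groups start with the same Jackson community and receive the same drugs, so survivors alone should contribute similarly to each. If they behave differently after Taconic material arrives, that is still a consequence of the transfer. The antibiotics-only group also shows what regrowth does unaided.

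One day of plain water may leave some drug behind, particularly neomycin and vancomycin, which are poorly absorbed. That could kill sensitive incoming bacteria, including butyrate producers. But mouse gut transit takes hours, the second gavage follows another day of clearance, and both groups face the same exposure. More directly, normal loads and donor-like sequence variants two weeks later would show that carryover had not prevented the communities from establishing. Lingering effects of antibiotics on the host are likewise shared, and the untreated mice show each supplier's undisturbed response.

Cage mates eat one another's faeces, so our replication is three cages for each combination of donor and diet. The twelve recipient cages leave eight degrees of freedom for asking whether the inulin effect differs by donor source. That could miss a small difference, but it would not undermine one that stands out against variation between cages. The control diet also separates a greater response to inulin from butyrate that was simply higher all along.

Yes, given those results, we could conclude with good confidence that the transferred microbiota changes the butyrate response to inulin. The claim does not depend on complete replacement of the original community or on knowing which organisms make the butyrate. It rests on comparable recipients responding differently according to the material they were given, which this design tests, so we should go ahead as planned.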